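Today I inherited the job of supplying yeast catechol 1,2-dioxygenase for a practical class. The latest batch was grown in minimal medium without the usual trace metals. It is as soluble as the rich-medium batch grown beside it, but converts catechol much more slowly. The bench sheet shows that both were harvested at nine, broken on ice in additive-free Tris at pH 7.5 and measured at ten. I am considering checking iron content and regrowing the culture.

Iron looks like the right place to start. Blaming it would be premature with cOmplete EDTA-free in the lysis buffer, since that cocktail can wipe out most activity, or with stored extract. The sheet rules out both, as these samples were an hour old and contained no additives. I will regrow with trace metals restored, extract the same way and compare background-corrected rates for equal amounts of enzyme. I will also measure iron per protein after purification and desalting, which will show whether poor loading explains the slow batch.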